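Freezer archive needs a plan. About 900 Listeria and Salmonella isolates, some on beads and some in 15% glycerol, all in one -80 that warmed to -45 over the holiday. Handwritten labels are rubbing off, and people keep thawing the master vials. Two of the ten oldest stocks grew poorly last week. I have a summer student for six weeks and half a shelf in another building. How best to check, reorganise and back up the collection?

I'd plate each isolate once and make three fresh vials from it: a master, a working copy and a backup for the other building. Most should have survived -45, and age or repeated thawing could equally explain the two poor growers. Stop access to the masters now, and get the freezer checked and remotely alarmed.

Spend week one on the inventory and biosafety training, photographing labels before they vanish. Give each isolate a unique number, a recorded box position and printed cryogenic labels.

Then aim for 225 isolates a week for four weeks, starting with the irreplaceable, oldest and most thawed. Keep vials on dry ice, streak a bead or scraping onto blood agar or TSA, and incubate at 37°C for 24 to 48 hours. Handle the two genera separately and identify anything doubtful. Freeze a generous sweep of pure growth in broth with 15 to 20% glycerol, or on beads for working copies, which discourages thawing.

For poor growers, try BHI broth for up to 48 hours, then plate. Keep the originals until the replacements are proven.

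Use week six for stragglers and testing 5% of the new vials. The backup needs only nine or ten 100-place boxes, but measure the shelf, confirm it's at -80 and move boxes as they fill. If time runs short, skip working copies for rarely used strains.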